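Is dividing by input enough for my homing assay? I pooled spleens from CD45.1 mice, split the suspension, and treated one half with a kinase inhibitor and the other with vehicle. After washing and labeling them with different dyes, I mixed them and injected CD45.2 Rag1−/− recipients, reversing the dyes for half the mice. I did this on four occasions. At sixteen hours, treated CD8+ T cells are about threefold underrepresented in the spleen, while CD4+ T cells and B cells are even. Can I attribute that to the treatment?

Yes, the standard input correction suits this design. The time to distrust that pattern is when CD45.1 cells compete against cells from a CD45.2 donor. Over a couple of weeks in hosts like yours, the CD45.1 CD8+ population can pull ahead through background alone, leaving other lineages even. Both of your populations came from one suspension. They share their genetics and any mismatch with the host, so neither has a congenic advantage.

Here is how to finish the analysis.

1. Gate on live, single CD45.1+ cells, separate the three lineages, and identify the two dye populations in each. Apply the same gating to the injected mixture.
2. For every mouse and lineage, calculate the homing index as (treated/vehicle recovered)/(treated/vehicle injected). Use the mixture that the particular mouse received.
3. Take log2 of the index. Equal recovery gives zero, and a threefold shortfall gives roughly −1.6.
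4. Check that the shortfall follows the inhibitor in both dye orientations. Then average the two orientations within each occasion, giving them equal weight.
5. Report the mean and confidence interval across your four independent preparations, and compare the result with zero. You can convert it back to a fold change for the figure.
6. Show absolute numbers recovered and viability after treatment alongside the ratios.

If the interval excludes zero, you can say that inhibitor pretreatment reduced splenic recovery of CD8+ cells at sixteen hours. Describe the balanced lineages as having no detectable change in this assay. Lower recovery could reflect death or movement to other sites as well as poorer entry into the spleen, so examine apoptosis, blood and other organs before settling on a mechanism.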